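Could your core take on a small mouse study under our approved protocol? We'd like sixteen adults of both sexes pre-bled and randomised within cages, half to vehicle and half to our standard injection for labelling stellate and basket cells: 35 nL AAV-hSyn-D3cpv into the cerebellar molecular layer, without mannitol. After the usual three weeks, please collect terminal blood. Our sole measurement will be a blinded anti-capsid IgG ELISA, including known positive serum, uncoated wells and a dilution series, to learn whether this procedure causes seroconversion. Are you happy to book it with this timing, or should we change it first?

A 35 nL injection delivers little capsid, and most of it stays in the cerebellum. The needle, however, also breaks small vessels and opens a track to the meninges, so some vector may reach blood or cervical lymph nodes. That leakage belongs to the procedure being tested and needs no correction. Mannitol could alter vector spread and systemic exposure, but it is omitted, as in the standard injection.

Surgery and anaesthesia also cause inflammation, which might raise nonspecific antibody binding. The vehicle animals undergo the same handling, while the pre-bleeds reveal any reactivity already present. A modest pre-bleed removes too little blood to compromise an adult's antibody response. Shared housing could expose controls to traces of shed vector, but the dose is tiny and the vector cannot replicate by itself, so meaningful transfer is unlikely. Randomising within cages is therefore worth keeping for its protection against cage effects.

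The cargo has other effects too. D3cpv binds calcium, is a foreign protein, and under hSyn need not be confined to stellate and basket cells. These properties could matter for imaging or physiology, but neither is being measured, and antibodies against the sensor should not register on purified capsid. The ELISA plastic can itself bind serum immunoglobulin, which the uncoated wells will expose. Positive serum shows that the coated capsid is recognisable, and the dilution series guards against misreading a saturated signal.

The remaining question is whether the usual expression interval also suits serology. A primary IgG response in mice is generally detectable within about two weeks, so three weeks is a reasonable endpoint even if titres are still rising. A negative result would mean no detectable seroconversion by the time the animals are normally used. Eight mice per group can reveal a common response, although they cannot exclude a rare one, and that is adequate for the stated purpose.

None of these side effects undermines the comparison. The study can be booked as written, with terminal blood collected at three weeks.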